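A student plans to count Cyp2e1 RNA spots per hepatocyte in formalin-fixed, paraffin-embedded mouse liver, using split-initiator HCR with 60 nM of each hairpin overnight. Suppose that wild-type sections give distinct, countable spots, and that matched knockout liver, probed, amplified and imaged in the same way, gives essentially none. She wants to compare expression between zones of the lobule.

Question 1. When does hairpin concentration need adjusting?

Overnight amplification at 60 nM can add false spots in paraffin tissue. Where that is a live possibility, compare 6 and 60 nM, with and without probes.

Question 2. Is it a live possibility here?

No. The knockout received the same probes and hairpins, so nonspecific signal from either would have appeared there. It is essentially blank.

Question 3. What should she do?

Dilution has nothing to remove. She should keep 60 nM overnight and count spots across the zones as planned.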